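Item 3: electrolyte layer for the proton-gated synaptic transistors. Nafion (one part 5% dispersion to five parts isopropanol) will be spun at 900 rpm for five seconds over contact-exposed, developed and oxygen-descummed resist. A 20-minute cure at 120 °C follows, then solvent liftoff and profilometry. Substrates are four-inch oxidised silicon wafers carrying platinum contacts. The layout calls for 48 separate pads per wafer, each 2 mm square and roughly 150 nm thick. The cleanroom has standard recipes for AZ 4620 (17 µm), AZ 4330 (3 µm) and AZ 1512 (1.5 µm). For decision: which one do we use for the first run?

A 150 nm film needs little resist height for liftoff. Even AZ 1512 is ten times thicker, and all three resists will easily resolve 2 mm squares. If this were evaporated metal, the thinnest would be the obvious choice. But that reasoning assumes the resist keeps its height during deposition, and this film arrives as a liquid that is more than four-fifths isopropanol. All three candidates are novolac resists, which isopropanol attacks even when they are unexposed.

What matters, then, is how much stencil remains once the Nafion has dried. Five seconds at 900 rpm will probably leave the wafer wet, so the attack can continue after the spin stops. The loss depends on the softbake and drying time and cannot be calculated from these details. Still, losing a micron or two would destroy the 1.5 µm layer and seriously erode the 3 µm layer, while leaving most of the 17 µm layer standing. Wherever the stencil fails, Nafion can reach the oxide and remain after liftoff, potentially joining pads that should be ionically separate.

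The usual objections to thick resist carry little weight here. A few microns of sidewall slope, or blur from an edge bead holding off the mask, are negligible on these pads. Liquid will collect against the taller walls and may leave raised rims, but each opening is over a hundred times wider than it is deep, and the planned profilometry will show how flat the centres are. The 120 °C cure may round the resist and slow stripping, though that applies to all three and is generally below the temperature for severe crosslinking. Some dissolved resist could also mix into the Nafion, a risk that a thinner stencil would not remove. The longer bake, rehydration and exposure are a modest price for the extra margin.

Use AZ 4620 for the first run, and start the spin immediately after dispensing so that the alcohol spends as little time on the resist as possible.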